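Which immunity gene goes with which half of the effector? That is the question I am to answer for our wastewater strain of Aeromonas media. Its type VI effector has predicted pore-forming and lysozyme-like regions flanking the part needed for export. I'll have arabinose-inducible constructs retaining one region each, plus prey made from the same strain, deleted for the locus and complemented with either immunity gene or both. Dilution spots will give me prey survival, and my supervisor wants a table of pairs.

Filling a row is easy when a construct kills and only one gene rescues, provided empty-vector and secretion-deficient attackers do no harm. A blank row needs more thought. For unknown reasons, an active Aeromonas domain can be exported without hurting kin that lack its immunity protein, so my spots could miss an entire pair.

For a region that spares kin, I'll first verify export. Next I'll express it inside E. coli, adding a periplasmic signal for the lysozyme-like region and comparing it with the export domain alone. If growth is normal, I'll check expression and write "unresolved".

Toxicity would justify moving the competitions to E. coli. Our strain's other antibacterial effectors would drown out the signal, so I'll identify them from wild-type versus secretion-deficient secretomes and delete them, preserving immunity and structural genes. Killing should vanish, then return with the full effector.

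Then I'll map with that attacker, E. coli prey and arabinose raised to 0.1%, running kin alongside. No row will say "inactive" on kin survival alone.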